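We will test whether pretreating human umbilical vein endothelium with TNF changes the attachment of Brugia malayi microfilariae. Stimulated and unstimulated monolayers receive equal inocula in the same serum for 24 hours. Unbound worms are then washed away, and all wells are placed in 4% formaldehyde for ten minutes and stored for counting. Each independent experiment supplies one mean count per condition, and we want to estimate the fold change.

Fixation can inflate adherence tenfold or more when worms are added to endothelium that has already been fixed. Laboratories differ on this, so anyone using such monolayers should check them against live and verified azide-inactivated cells. Here, formaldehyde arrives only after attachment has ended and free worms are gone, so it cannot recruit more. We will therefore fix and count as usual. For each experiment we will calculate d = ln(stimulated count/unstimulated count), then report exp(mean(d)) with the 95% interval exp[mean(d) ± t × SD(d)/√n], using n − 1 degrees of freedom.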